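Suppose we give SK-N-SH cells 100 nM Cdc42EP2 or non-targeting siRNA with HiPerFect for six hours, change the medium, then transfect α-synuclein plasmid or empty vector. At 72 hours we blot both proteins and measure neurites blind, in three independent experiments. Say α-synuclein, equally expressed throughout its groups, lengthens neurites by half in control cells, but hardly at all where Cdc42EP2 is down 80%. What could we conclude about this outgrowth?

The first thing I'd ask is whether knockdown simply leaves the cells unable to extend neurites. Cdc42EP2 helps organise actin and septins, so a general defect is plausible, but it would have to be severe to erase a 50% gain. Your empty-vector pair addresses this. If those cells look healthy and have similar neurite lengths with either siRNA, general damage is an unlikely explanation. If knockdown alone shortens neurites markedly, the requirement may apply to outgrowth generally.

Sequential transfection could also reduce plasmid delivery, but equal α-synuclein expression argues against that, and the non-targeting group receives the same handling. The remaining concern is an off-target effect, which is possible at 100 nM and which a non-targeting sequence cannot exclude. It would have to hit something else needed for this same response, so it qualifies the attribution without displacing the simpler explanation.

You could reasonably conclude that α-synuclein-induced outgrowth in these cells depends largely on Cdc42EP2. Support that by comparing the α-synuclein effect between the two siRNA backgrounds, and confirm it with a second siRNA or an siRNA-resistant rescue. The result doesn't establish direct binding or show that Cdc42EP2 lies downstream, since it could be a necessary parallel component.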